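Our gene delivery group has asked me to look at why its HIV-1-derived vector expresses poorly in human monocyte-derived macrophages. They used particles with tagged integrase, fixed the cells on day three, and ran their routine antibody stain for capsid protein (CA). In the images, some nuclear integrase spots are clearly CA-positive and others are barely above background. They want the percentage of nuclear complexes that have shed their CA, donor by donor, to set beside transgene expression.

Counting the dim spots would confuse hidden CA with absent CA. In the nucleus, CPSF6 binds over the capsid and obstructs antibodies. Macrophages can show some nuclear CA without help, but those positive spots do not tell me that the others are fully stained.

I need a macrophage pilot, because the remedy depends on the cell. Either PF74, which competes CPSF6 off, or methanol works in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells require the pair.

I will prepare four sets of coverslips, receiving DMSO only, PF74 only, DMSO with methanol, and PF74 with methanol. My starting pulse will be 15 µM for the last hour at 37°C, which exposes masked CA in macrophages. The drug stays on until fixation in 4% formaldehyde for 15 minutes. After washing, the methanol sets get 10 minutes in ice-cold solvent. Everything then goes through PBS, blocking and primary antibody.

I want to see the tag survive, CPSF6 leave the nuclear spots after PF74, and cytoplasmic CA stay constant. Even with CPSF6 gone, I must check whether methanol adds signal. I will then shorten the pulse as far as staining allows. Reports conflict on whether PF74 makes nuclear spots vanish in cell lines, so I will count spots per nucleus against DMSO.

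The tag will define my three-dimensional masks, so blank spots are retained. Each spot's score will be its mean CA intensity divided by the average for glass-bound particles on the DMSO coverslip stained the same way. Scores above 1 are plausible because capsids cluster.

That gives the group a fraction with detectable CA, but no verdict on intact shells. PF74 can open capsids, uncover vector DNA and shift complexes out of speckles. Any follow-up on position, DNA exposure or integrity needs drug-free cells, and integrity also needs finer imaging.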